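Screens of plant genomes aim to find short reading frames that regulate the gene downstream. To remove misannotated protein fragments, they may discard every candidate found joined to that gene in another species. But true regulators are sometimes spliced that way too. An absolute rule against junk also removes real cases that resemble junk.

**Exercise**

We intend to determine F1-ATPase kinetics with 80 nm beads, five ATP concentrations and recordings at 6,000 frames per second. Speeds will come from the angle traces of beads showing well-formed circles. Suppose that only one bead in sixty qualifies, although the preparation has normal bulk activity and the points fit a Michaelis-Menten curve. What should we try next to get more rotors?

**Solution**

The yield is counted after a rigid filter whose rejects nobody has tested, so scarcity may come from the filter. Blobs resemble stuck beads as joined regulators resemble fragments, yet may include most of the rotors. F1's clear circles can also be slow, so collecting more could leave Vmax roughly a fifth low, with a convincing curve and Km.

Reanalyze the existing movies, using spectra for both acceptance and speed, because angles miss turns in blobs. From x + iy, calculate forward power F and reverse power R above the drift range. Initially require sum(F − R)/sum(F + R) of at least 0.15 overall and 0.2 while spinning, tightening until an ATP-free control yields almost nothing. Fit a Gaussian covering at least 80% of the area of F − R, and record its center as revolutions per second.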